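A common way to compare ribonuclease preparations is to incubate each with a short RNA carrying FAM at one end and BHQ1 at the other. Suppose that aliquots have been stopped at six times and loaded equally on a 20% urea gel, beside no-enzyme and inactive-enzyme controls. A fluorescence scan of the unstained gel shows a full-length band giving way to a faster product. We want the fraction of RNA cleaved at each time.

The fraction cleaved is P/(P + f × S), where P and S are the background-subtracted product and substrate intensities, and f is the product's brightness per mole divided by the substrate's.

The choice of f matters most. FRET distances and solution readings suggest a large value, but BHQ1 can lose most of its quenching during denaturing electrophoresis, leaving intact RNA more than half as bright as product. Chemical modification of the quencher is the probable, though unproven, cause. If f is really 1.7, assuming 7 makes a half-cleaved sample read about 20%. Omitting the correction errs less, giving about 63%.

Since the evidence does not establish a universal value, determine f under your own conditions:

1. Locate the intact band using the controls.
2. Run equimolar intact and fully cleaved standards, and scan before staining.
3. Divide the cleaved standard's intensity by the intact standard's.

Finally, confirm that P + f × S stays constant over time. A rising total means f is too small, while a falling total means f is too large or material is being lost.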